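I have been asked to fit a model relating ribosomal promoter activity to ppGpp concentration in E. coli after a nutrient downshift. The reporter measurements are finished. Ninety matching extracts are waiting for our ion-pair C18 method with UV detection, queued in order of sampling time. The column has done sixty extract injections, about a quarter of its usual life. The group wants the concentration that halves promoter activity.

My fitted concentration will be wrong if ppGpp area slips into a flat shoulder that I never integrate. Such splitting can begin by injection 30–50, probably through divalent metal buildup, so this column is already suspect.

After confirming its pH tolerance, I will wash it with 50 mM EDTA at pH 8.0 now and about every twenty injections, bracketing each wash with 5% acetonitrile and re-equilibrating afterward. A recurring ppGpp standard will show whether that interval holds. If low-level spikes remain unmeasurable in extract, I will get the model's concentrations by anion exchange.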